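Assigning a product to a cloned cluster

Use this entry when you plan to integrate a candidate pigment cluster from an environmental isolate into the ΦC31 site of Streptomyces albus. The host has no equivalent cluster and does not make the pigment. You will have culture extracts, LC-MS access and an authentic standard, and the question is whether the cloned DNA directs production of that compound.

The host starts without the pathway, and you are asking only whether product appears. Crediting a native producer's gain to dosage would require testing a relocated single copy, whose effect differs between labs. Here the ordinary comparison suffices.

1. Grow cluster-bearing and empty-vector clones together, so that host and vector products are accounted for.
2. Match retention time and fragmentation to the standard, because color alone cannot identify a compound.
3. If only cluster-bearing clones make it, conclude that the cloned DNA directs its production.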